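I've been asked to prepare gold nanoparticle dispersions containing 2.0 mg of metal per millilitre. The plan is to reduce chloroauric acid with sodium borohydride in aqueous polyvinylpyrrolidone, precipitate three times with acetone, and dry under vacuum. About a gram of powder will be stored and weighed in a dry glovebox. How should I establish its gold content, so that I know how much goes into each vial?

The usual worry is that this polymer absorbs moisture on the balance, but the glovebox takes care of that.

What bothers me more is my first instinct, which is to burn off the coating and call the remainder gold. That would assign a whole mass to one constituent after a separation that isn't selective. Other things can precipitate, and a balance adds them all together. Seaweed chemists meet this when they weigh a calcium precipitate as alginate, although it also contains other polysaccharides.

What could accompany my gold? Borohydride becomes sodium borate, which is poorly soluble in acetone-rich liquid, and this recipe generates sodium chloride as well. Either could remain after the polymer has burned. I would then overestimate the gold fraction and make every vial too dilute.

For silver made and isolated this way, borate can persist through repeated washes and heating, so a flat thermogravimetric residue sets only an upper limit on the metal. For gold I have just a suspicion, which one comparison should settle. I'll digest a weighed portion in aqua regia, since the nitric acid used for silver won't dissolve gold, and measure it by plasma emission spectroscopy. If the result falls short of the residue, I'll request boron and sodium too. Either way, the powder needed per millilitre is 2.0 mg divided by the assayed gold fraction.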